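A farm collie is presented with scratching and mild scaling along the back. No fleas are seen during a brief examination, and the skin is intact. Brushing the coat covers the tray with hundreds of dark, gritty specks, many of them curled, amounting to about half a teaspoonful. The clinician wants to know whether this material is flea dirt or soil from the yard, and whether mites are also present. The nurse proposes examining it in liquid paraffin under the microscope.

The proposed examination is appropriate. Microscopy becomes unreliable for flea dirt when a dog's brushings contain only one or two small fragments, which are easily lost among other debris. In that circumstance, half of the dry sample should be tested on wet blotting paper, where dissolved blood forms a visible halo. This collie, however, has supplied hundreds of candidate particles. If they are flea dirt, the contamination is heavy and either test will usually show it. The task is to identify abundant material, and a paraffin mount does that while also allowing a search for mites.

The procedure is as follows.

1. Gather the debris obtained by vigorous fingertip brushing of the whole body over a clean tray. Remove the hair so that the coverslip will lie flat.
2. Spread a representative portion, including plenty of the dark specks, in liquid paraffin and apply a coverslip. Use further slides if necessary, because a thick mount hides detail.
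3. Set the microscope to ×40 total magnification, with moderate illumination and the condenser lowered.
4. Examine the colour and shape of the specks. Flea dirt appears as dark red, comma-shaped or round particles. This confirmation is needed because soil and plant fragments can look much the same to the naked eye.
5. Continue in rows across the whole coverslip, looking for mites such as Cheyletiella and for eggs. Do not stop at the first flea dirt, since a dog can carry both parasites.
6. Record flea dirt as present if characteristic particles are seen, and record the mite findings separately.

Once characteristic particles have been identified, the flea question is answered, and a second test would not alter treatment. The absence of visible fleas does not contradict such a result, since they are easily missed in a thick coat. A slide without mites is less conclusive, and more material should be collected if they are still suspected.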